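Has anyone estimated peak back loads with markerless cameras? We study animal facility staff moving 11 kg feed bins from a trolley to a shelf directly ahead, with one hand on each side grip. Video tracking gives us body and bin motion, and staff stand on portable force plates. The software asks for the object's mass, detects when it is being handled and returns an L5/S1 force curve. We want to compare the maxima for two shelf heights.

**Best answer:** Put six-axis force sensors in one bin's grips and verify the peaks at both heights before ranking them. Record the plates simultaneously, use the tracked bin pose to bring forces, moments and application points into the room's coordinates, and apply them throughout with the object mass set to zero.

Cameras cannot see how weight is divided between hands and trolley or shelf. Your software assumes full hand support during a gradual handover, so peaks in the first and last quarters can run up to roughly 25% high and slide towards pickup or set-down. The bias may differ with height, so it need not cancel in your comparison.

Meanwhile, export the vertical pelvis residual, which is the extra force required to balance the model. Look for a peak below 5% of peak net external force, and doubt any back load at a spike. An acceptable root-mean-square value is not enough, as it smooths over brief failures.

The evidence is thin and inconsistent between labs, so run your sensor trials both ways to test your own system.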